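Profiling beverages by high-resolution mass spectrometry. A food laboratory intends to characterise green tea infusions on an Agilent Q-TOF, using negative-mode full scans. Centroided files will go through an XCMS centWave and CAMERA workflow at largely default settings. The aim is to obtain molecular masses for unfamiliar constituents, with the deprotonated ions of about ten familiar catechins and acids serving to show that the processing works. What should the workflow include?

Deprotonated ions alone cannot validate this workflow, because CAMERA needs accompanying adducts or fragments. In positive-mode TripleTOF SWATH data, centWave's default prefilter removes most of these while sparing most main ions, so neutral masses go missing. Whether this instrument and polarity behave similarly is unproven. Begin with `prefilter = c(0, 0)` and a reduced `groupCorr` cutoff, then rerun one file with `c(3, 100)`. For ten known compounds, including weak and early-eluting ones, tally correct masses and companions retained from the raw spectra. Restore the default only if both hold up; otherwise, keep it disabled.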